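Minutes after yeast is warmed, its heat shock genes switch on, and their new RNA can pair with the DNA. Purify that DNA, though, and the hybrids may be undetectable, probably having collapsed along the way. Hybrids at a steadily active gene still show up.

Ribosome researchers know a similar disappearance. Withdrawing magnesium separates the ribosome's two subunits, but also loosens their RNA until some proteins drop off and look unrelated. In each case, preparing a structure for inspection can cost it its least secure pieces.

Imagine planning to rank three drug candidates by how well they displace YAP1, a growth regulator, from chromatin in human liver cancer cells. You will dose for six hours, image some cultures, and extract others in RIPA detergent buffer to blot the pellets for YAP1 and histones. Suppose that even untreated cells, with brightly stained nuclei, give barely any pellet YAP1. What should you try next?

The histones are like the durable hybrids, and YAP1, which grips DNA only through partners, is like the shed ribosomal protein. The detergent may already have done what the drugs were meant to do, leaving good and poor candidates indistinguishable. Not every lab sees such loss, and the reason is unknown, so test for it.

Ordinary fractionation, checked against images, remains useful for following YAP1 into and out of nuclei. Here, however, fasten it in place before breaking the cells. Rinse them, apply the reversible crosslinker DSP at 1 mM for 30 minutes, and quench with Tris. YAP1 should now withstand 6 M guanidine, which clears most background protein, actin included. Rinse five times and undo the links with DTT at 70°C for 10 minutes. Compare untreated cultures with and without DSP before ranking any drugs.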